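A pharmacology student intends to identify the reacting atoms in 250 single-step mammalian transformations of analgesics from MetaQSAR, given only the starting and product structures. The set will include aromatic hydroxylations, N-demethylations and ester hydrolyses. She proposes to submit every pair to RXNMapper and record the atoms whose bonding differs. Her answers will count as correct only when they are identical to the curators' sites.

**1. How well does her proposed approach work on this database?**

It yields the curators' exact sites in around half of MetaQSAR reactions. Aligning the molecules by their maximum common substructure (MCS) yields about two thirds. LocalMapper does equally well, so machine learning as such is not the problem.

**2. Why is a correct atom pairing not enough?**

A broken bond changes the atoms at both ends, whereas curators choose sites by chemical convention. In N-demethylation, the site is the departing carbon. In ester hydrolysis, it is the carbonyl carbon. In hydroxylation, it is the atom gaining oxygen. Symmetry-equivalent atoms also count. Such rules bring a larger gain than changing the mapper, and AutoSOM, which combines them with MCS, is exactly right for more than 90% of MetaQSAR reactions.

**3. What should she do?**

She should standardise charges and tautomers and label the pairs with AutoSOM. She should then inspect by hand the reactions that are neither simple additions nor simple eliminations, correcting the roughly one in five that it misses.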